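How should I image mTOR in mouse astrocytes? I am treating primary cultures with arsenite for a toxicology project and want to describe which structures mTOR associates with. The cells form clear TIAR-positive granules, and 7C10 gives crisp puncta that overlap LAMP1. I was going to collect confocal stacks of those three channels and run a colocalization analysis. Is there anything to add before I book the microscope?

Add a second mTOR antibody. Crisp 7C10 puncta show the lysosomal population, but that clone can overlook mTOR in granules, which Santa Cruz sc-1549-R can reveal. Either alone gives an incomplete map.

As both come from rabbit, use sister coverslips from control and exposed cultures, pairing 7C10 with LAMP1 and sc-1549-R with TIAR. Score each antibody separately, dividing signal within its marker by signal in surrounding cytoplasm. These preferences are qualitative observations and may not carry over to mouse astrocytes, so verify both patterns by knocking down Mtor in your cultures.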